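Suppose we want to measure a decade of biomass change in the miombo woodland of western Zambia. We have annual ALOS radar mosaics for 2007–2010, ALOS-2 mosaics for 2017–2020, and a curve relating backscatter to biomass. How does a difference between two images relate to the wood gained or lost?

Assume that, in decibels, image = woodland signal + sensor offset + path-and-year disturbance. Subtraction then leaves real change, an offset difference that can approach 1 dB, and stripes. In practice, moisture does not fully explain the sensor discrepancy.

Stable sites have approximately zero real change, so subtract their mean difference from the later images. Assuming disturbances vary between years, averaging shrinks them, which motivates downweighting years with anomalous paths. That weighting is workable, without demonstrated superiority. Use calibrated, weighted composites by default, checking them against plain averaging and moisture correction at held-out stable sites.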